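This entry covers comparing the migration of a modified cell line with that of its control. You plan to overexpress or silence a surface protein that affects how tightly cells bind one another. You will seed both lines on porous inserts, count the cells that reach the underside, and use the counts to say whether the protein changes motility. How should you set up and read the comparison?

Run a sparse, short assay beside the usual dense one. When adhesion differs, the protocol can decide which line appears more motile. C4-2 prostate cancer cells overexpressing L1CAM migrate much less than controls under dense, longer conditions and more under sparse, shorter ones. Not every adhesion change does this, so check your own pair as follows.

1. Pilot both lines at 2 × 10⁴ cells per 24-well insert with 8 µm pores. Pick an early time at which migration is countable.
2. Set up that protocol alongside 2 × 10⁵ cells for 16 hours, with control cells in each. Reduce density and time together at this stage, because the known reversal belongs to the combination.
3. Swab the upper surfaces, then fix, stain and count the undersides.
4. For each protocol, divide the mean test count by the mean count of its own controls.
5. If the ratios disagree, run both densities for the same time and inspect the upper surface before swabbing. A ratio that still shifts shows that density matters. Extra clumps in the dense test wells would fit cells holding each other back without proving it, as a secreted attractant could also retain them.
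6. If the ratios match once the time is equal, test duration by comparing early and late counts at one density.
7. Before describing a difference as individual motility, confirm it by another method, such as single-cell tracking. Quicker attachment can raise an early count.

You can omit the sparse assay if your cells have already given similar ratios across densities and times, or if you only want to know how many leave a crowded population. In other cases, run both. State the common direction when they agree, and when they disagree, present both ratios and call the effect dependent on assay conditions.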